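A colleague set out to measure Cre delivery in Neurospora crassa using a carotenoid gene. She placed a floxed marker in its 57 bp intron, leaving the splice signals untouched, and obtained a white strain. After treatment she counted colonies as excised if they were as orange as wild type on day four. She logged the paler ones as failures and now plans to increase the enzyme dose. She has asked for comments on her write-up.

The intron is only 57 bp long, and every excisant keeps a 34 bp loxP inside it. That can reduce gene function even with intact splice signals, so pale colonies may be complete successes. She should genotype them before adding enzyme, looking for the wild-type length plus the scar and no cassette band. For fuller recovery, she should rebuild with the cassette about 7 bp upstream of the start codon, deleting nothing and adding no start codon. Findings are sparse and inconsistent, so she should test confirmed excisants against wild type for onset and intensity.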